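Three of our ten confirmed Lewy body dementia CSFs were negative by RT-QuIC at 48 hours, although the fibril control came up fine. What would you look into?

I'd suspect CSF inhibition or low seed levels first. Sensitivity is usually around 90% or better, and a fibril control can pass while weak samples fail. Lipoproteins in some patients' CSF can slow seeding, which might push a weak positive past 48 hours.

1. Test for inhibition by spiking the three with a low fibril dose alongside spiked buffer and negative CSF from several donors, since the effect varies by donor and assay. If they lag, retest unspiked at 1:2, 1:4 and 1:8, and check red cell counts for blood contamination.
2. Look for late rises or single positive wells. Repeat with eight replicates for 72 to 96 hours, including negative and weak positive CSF controls. If that positive struggles, try another monomer batch.
3. Review freeze-thaw history and request untouched aliquots.
4. Check what "confirmed" means. Clinical diagnoses can be wrong, and amygdala-predominant or brainstem-limited pathology is often missed in CSF.

If they stay negative, test brain or skin where available.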